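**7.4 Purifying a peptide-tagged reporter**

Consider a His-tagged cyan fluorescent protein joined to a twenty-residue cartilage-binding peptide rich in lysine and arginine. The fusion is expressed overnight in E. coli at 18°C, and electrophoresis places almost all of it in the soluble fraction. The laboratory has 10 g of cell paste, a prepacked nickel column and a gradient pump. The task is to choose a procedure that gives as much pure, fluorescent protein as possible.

For a strongly cationic fusion, the handling of the crude lysate can decide the outcome. If the lysate is cleared and loaded immediately, much of the target may pass through the column, even after nucleic acids are removed. Tag masking, soluble aggregates and association with host proteins are possible but unproven causes. Prolonged exposure to dilute N-lauroylsarcosine (sarkosyl) can substantially improve capture while leaving the protein folded.

1. Disrupt the cells in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors.
2. **Before centrifugation, add sarkosyl to 0.2%.** For 45 mL of lysate, use 5 mL of a 2% solution in the same buffer.
3. **Mix gently for 15–18 hours at room temperature.**
4. Clarify for 45 minutes at 15,000 × g and 4°C. Pass the supernatant through 0.45 µm and then 0.22 µm filters.
5. Apply it to the column and wash with the Tris and salt buffer.
6. Elute with a linear gradient into that buffer supplemented with 500 mM imidazole and **0.2% sarkosyl**.
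7. Remove the detergent by dialysis, for example against 166 mM sodium bicarbonate pH 8.0, with or without 333 mM NaCl.

Experience extends to only a few scaffolds, and the separate contributions of detergent and incubation are unknown. On the first attempt, therefore, purify an untreated share of the lysate as well. Compare losses in the flow-through and wash by Western blot, and calculate each yield as total eluted protein multiplied by fractional purity. Examine the dialyzed product by dynamic light scattering and measure its fluorescence per mole.

If clipping occurs, test a shorter or colder incubation, recognizing that neither has been validated. Other detergents cannot be assumed equivalent, and polysorbate 80 is a poor substitute. The treatment may be unnecessary for proteins that already purify well and unsuitable for those sensitive to detergent or proteolysis.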